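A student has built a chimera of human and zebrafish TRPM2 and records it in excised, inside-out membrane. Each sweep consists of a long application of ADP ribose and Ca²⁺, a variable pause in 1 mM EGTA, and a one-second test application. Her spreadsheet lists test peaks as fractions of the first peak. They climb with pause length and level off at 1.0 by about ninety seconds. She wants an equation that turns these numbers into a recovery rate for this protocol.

Let I be the fraction of channels still inactivated. If Ca²⁺ binding equilibrates quickly and only Ca²⁺-free channels recover, the eligible share is 1/(1 + [Ca²⁺]/K), where K is that state's apparent dissociation constant. With a Ca²⁺-free recovery rate k₀, this gives

dI/dt = −kI, where k = k₀/(1 + [Ca²⁺]/K).

The test peak reports the available channels, so

R(t) = P − (P − R₀)exp(−kt),

where R₀ is the response left after inactivation and P is the plateau.

Trouble arises when K lies so far below the roughly 1 nM Ca²⁺ left by EGTA that k nearly vanishes. The curve then stays flat and mimics irreversible loss. Human TRPM2 appears to behave this way, and needs 10 mM CDTA without Mg²⁺ or ADP ribose to recover even partly.

The chimera's curve reaches 1.0, however, so its channels all escape in the existing wash. The student should keep EGTA and fit the exponential as usual, counting only agonist-free time. She can report τ = 1/k and P, stating the wash composition alongside them.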